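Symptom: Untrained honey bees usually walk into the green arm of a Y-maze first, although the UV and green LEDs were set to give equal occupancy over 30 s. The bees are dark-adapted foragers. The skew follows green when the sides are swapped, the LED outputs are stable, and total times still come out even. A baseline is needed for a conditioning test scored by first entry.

Likely cause: UV holds bees longer, so equalising time tends to dim it until only about a third enter it first. This explanation is unproven, so check whether fewer bees leave UV when each colour is shown alone.

Remedy: Test several intensity ratios at your final trial length, fit the fraction entering UV first against log ratio, and use the 0.5 point. Confirm with fresh bees, inspecting first entries and second-by-second occupancy separately. UV will probably now win on time. If both readouts matter, change the pair or compare against measured controls.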